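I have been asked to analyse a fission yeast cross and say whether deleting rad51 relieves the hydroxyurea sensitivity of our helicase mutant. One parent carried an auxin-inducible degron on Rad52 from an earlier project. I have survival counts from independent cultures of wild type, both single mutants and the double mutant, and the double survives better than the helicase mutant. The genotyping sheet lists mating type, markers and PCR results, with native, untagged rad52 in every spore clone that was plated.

The parent's degron makes me pause, because Rad52 loads Rad51 and so sits in the pathway I am testing. A tag can deplete its protein with no auxin or TIR1 present. Healthy cells may tolerate the shortage while a mutant responds strongly, so even a tag shared by all four genotypes can supply part of a rescue. If these clones had inherited it, I would want a blot with a Rad52 antibody and survival counts for the mutants with and without the tag.

They did not inherit it. Every plated clone has the native allele, so the degron cannot have affected these counts, and the ordinary analysis applies.

For each culture, I will divide colonies on hydroxyurea by colonies on drug-free plates, correcting for dilution. I will then subtract the helicase mutant's mean survival from the double mutant's and calculate a confidence interval from the independent cultures. Wild type and the rad51 deletion go alongside for reference. If the interval lies above zero, I will report that deleting rad51 suppresses the sensitivity.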